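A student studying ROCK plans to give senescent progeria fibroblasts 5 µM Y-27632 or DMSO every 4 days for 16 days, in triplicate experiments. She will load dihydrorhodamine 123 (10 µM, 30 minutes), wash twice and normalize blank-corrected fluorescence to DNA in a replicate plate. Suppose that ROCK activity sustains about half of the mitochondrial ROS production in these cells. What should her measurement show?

Let's follow the signal. Dihydrorhodamine enters the cells, is oxidized to rhodamine 123, and stays behind through the washes. If Y-27632 removes the ROCK-dependent half of mitochondrial ROS, less dye forms. The inhibitor is reasonably stable in culture and 5 µM is a working dose, while matched, dilute DMSO contributes any radical scavenging to both arms.

The product, though, is a cation that mitochondria retain according to their membrane potential. If treatment improves that potential, treated cells could hold more of what they make. To erase our effect, retention would have to double. That is possible at equilibrium, but we are making dye inside the cells and reading the whole well after brief washes, when much of it is still there in either arm. A smaller apparent drop is more likely than cancellation, provided she reads promptly. A parallel TMRM measurement would show whether potential has shifted.

Next come the washes and the plastic. ROCK inhibition changes adhesion and spreading, and our DNA comes from another plate, so unequal cell loss would escape correction. We would need to lose about half the cells in one arm to mimic the effect, which is unlikely for attached fibroblasts washed gently. Washing both plates alike covers this, and DNA corrects for any extra proliferation.

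Finally, senescent cells have green autofluorescence, and the dye is also oxidized by light and by non-mitochondrial oxidants. Autofluorescence should be modest beside this dye load, and unstained cells from each arm make the right blank. The other oxidation adds a shared floor that shrinks the percentage change.

We should therefore see clearly lower fluorescence per unit DNA with Y-27632. It would approach half of the DMSO value with full inhibition and mostly mitochondrial signal, and a rough practical expectation is 50 to 75% of control.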